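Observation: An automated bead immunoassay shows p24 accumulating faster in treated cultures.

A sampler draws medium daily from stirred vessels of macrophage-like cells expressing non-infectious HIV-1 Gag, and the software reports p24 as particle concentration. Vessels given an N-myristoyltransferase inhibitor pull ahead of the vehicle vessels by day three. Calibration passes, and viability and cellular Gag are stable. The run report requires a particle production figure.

Do not take that figure from the beads, which capture soluble Gag too. When myristoylation is inhibited, unassembled Gag apparently leaks out, and p24 can roughly triple while particles become undetectable. That size is only a loose guide, so measure your own samples. Clear them at 3,000 g for 10 minutes, then pellet through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions of the pellets and report treated divided by vehicle Gag as relative particle production. Relabel the instrument trace "total supernatant p24".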